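An electrophysiologist would assume that a real proton current must reverse near its predicted voltage. I read that in tiny suppressor cells from mouse tumours, leak drags the apparent reversal toward zero, so this requirement would probably reject many valid recordings. Responses to pH and a known blocker are better evidence there.

My other reading concerned DNA from phenolic-rich roots. Extracts with awful purity ratios can amplify well, because what absorbs ultraviolet light needn't inhibit the polymerase. A trial PCR settles it. Both fields risk mistaking a familiar sign of success for a necessary one.

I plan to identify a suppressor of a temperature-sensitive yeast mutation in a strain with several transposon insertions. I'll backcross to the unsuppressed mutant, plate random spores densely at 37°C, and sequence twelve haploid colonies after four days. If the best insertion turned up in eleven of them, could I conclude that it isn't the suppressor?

I'd be letting one failure to match overrule everything else, in a sample collected by selection. When the criterion isn't something every true case must meet, the rejects include right answers. Perfect cosegregation is my purity ratio, and the insertion is the extract I'd be binning untested. The analogy stops short in one respect: the twelfth colony may have been measured correctly and simply be growing for another reason.

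That is established in CMS-S maize, where only restored pollen functions and new restorer mutations let fertile descendants lack the one being cloned. My hot plates could similarly select fresh suppressors. I don't know how often, so this is a suspicion to test.

I'll keep insertions present in at least ten of twelve as a starting cutoff, and confirm any absence by PCR. Then I'll cross the exception to an original suppressed strain, with both carrying the temperature-sensitive mutation, and dissect tetrads at the permissive temperature. An unlinked new suppressor should yield about a quarter heat-sensitive spores, which would leave my candidate standing. If none appear, the exception remains evidence against it.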